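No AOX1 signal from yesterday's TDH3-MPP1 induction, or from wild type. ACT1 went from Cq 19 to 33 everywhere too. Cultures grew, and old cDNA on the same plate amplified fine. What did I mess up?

Most likely the RNA prep or reverse transcription failed. A 14-cycle shift in ACT1 means roughly 16,000-fold less amplifiable template, and the old cDNA clears the qPCR mix, instrument and whichever primers you ran on it. Your induction may have been fine.

These are the causes I'd consider, in order:

- The RT reaction failed, which best explains every sample shifting together. Look for omitted enzyme, primers or dNTPs, a dead enzyme, or the wrong program, and repeat with fresh reagents.
- The RNA was lost or degraded. Yeast needs thorough bead beating or hot acid phenol, and a new wash buffer without its ethanol will strip every column. Heating with DNase buffer but no EDTA also fragments RNA.
- Something carried over into the RT. Phenol, guanidine and ethanol inhibit it, while active DNase destroys the cDNA. A column cleanup with an extra dry spin deals with these.

To tell them apart, measure yesterday's RNA and run about 500 ng on a gel. You want two sharp rRNA bands, A260/280 near 2.0 and A260/230 above about 1.8. If it is absent or smeared, re-extract from frozen pellets if you have them.

If it looks good, repeat the RT with 500 ng, a tenfold dilution, an old RNA that worked, and a no-RT control, then run ACT1:

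- If the new RNA is back near 19, yesterday's RT was at fault and you can carry on.
- If the dilution matches or beats the undiluted sample, you have an inhibitor.
- If only the old RNA works, clean up or remake the new prep.
- If the old RNA fails too, replace the RT kit.

Only repeat the induction if you have no usable RNA or pellets, and freeze spare pellets when you do. Once ACT1 recovers, AOX1 in methanol-induced wild type should come up around or before it. If it is still missing, test the AOX1 primers on genomic DNA and check for glucose carryover into the methanol medium.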